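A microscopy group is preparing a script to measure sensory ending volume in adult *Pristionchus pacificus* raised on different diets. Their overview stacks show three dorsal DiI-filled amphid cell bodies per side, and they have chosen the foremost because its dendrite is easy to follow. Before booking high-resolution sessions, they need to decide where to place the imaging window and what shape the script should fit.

The shape to fit depends on the cell's identity, so begin with how the image arises.

1. A neuron appears only if it takes up dye. A stained row is therefore a selection from a larger group of neighbors.
2. Consider four neurons in approximate front-to-back order: ADF, ASK, ADL and ASI. *Caenorhabditis elegans* fills the last three. If ADF fills and ASI does not, the image still contains three cells. Matching patterns therefore cannot establish matching identities.
3. The two possibilities differ in a testable way. ADL is the middle cell in the first and the rear cell in the second.
4. Locate ADL by tracing axons. It alone bypasses the amphid commissure, reaching the nerve ring laterally and forking dorsally and ventrally. Do not search by cilium number, since ADL has two cilia in *C. elegans* and one in *P. pacificus*.
5. In *P. pacificus*, that axon belongs to the rear cell. Counting forward gives ASK in the middle and the putative ADF in front.
6. Verify this in your strain. Within the trio, DiO should mark only the rear cell, *Ppa-odr-3* the middle and *Ppa-odr-7* the front. These markers also label ASJ, the putative AWA and AWC, respectively.
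7. Now choose the model. Borrowing the name ASK would suggest one slender cilium and omit much of the ending. ADF requires a large, irregular periciliary compartment with two cilia, so total volume = compartment volume + the volumes of both cilia.
8. Image from the nose tip to beyond that compartment, which lies roughly 14 µm back. Adjust the window on pilot stacks, and let the script accept two tightly bundled cilia as one profile.

The detailed anatomy rests on few animals, so inspect early segmentations by eye and report the name ADF as provisional.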